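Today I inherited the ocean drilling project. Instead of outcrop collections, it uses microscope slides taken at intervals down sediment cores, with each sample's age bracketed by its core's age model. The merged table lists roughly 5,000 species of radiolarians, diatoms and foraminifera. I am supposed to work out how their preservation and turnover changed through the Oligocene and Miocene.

Cores or outcrops, 5,000 species will push me onto PyRate's Gibbs sampler. Delicate shells tempt me to add -mG for preservation differences among lineages, but that pairing can produce steady chains that contradict one another. I don't know whether core data suffer as some genus compilations do, and one run could never tell me. I'll leave it off and declare the simplification.

Each sample becomes a collection, with one drawn age in each of ten replicates. I'll keep older and younger samples as padding, let -PPmodeltest pick the model, and use -pP 1.5 0. Chains get 10 million iterations with 10% burn-in, and more until every effective sample size tops 200.

The deciding plot is all ten preservation histories, bin by bin. If they separate badly, I'll repeat chains on fixed ages before blaming the age models. I also need a small Metropolis-Hastings comparison, which should match almost exactly.

Only then will I recover finer turnover rates through -ginput and LiteRate, starting at 200 million iterations and pooling converged runs after burn-in.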